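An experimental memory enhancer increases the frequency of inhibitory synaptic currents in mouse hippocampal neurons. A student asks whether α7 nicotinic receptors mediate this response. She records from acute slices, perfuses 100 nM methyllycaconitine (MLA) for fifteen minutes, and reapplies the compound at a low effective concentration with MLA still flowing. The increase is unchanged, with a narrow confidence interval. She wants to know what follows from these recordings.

Start with what the receptors encounter. A competitive blocker at local concentration B, with dissociation constant K, occupies a fraction f = B/(B + K) before agonist arrives. Restoring the original response requires multiplying the agonist concentration by 1 + B/K, which equals 1/(1 − f).

After systemic injection, poor brain entry keeps B small for MLA. Even at 10 mg/kg, f may be around one sixth, giving a shift of only 1.2-fold. Failure to block is then inconclusive, and one needs a blocker chosen by measured brain occupancy, such as NS-6740. Evidence for that low figure is sparse and laboratories differ, so anyone injecting MLA should check brain radioligand binding.

Here, however, MLA flows directly over the slice, with no blood-brain barrier to cross. With B at 100 nM and K at a few nanomolar or less, f exceeds 0.9 and the shift is tens of times.

The ordinary reading therefore holds. With the routine control showing that this MLA solution blocks a known α7 agonist, she can conclude that the response is unlikely to require α7 activation.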